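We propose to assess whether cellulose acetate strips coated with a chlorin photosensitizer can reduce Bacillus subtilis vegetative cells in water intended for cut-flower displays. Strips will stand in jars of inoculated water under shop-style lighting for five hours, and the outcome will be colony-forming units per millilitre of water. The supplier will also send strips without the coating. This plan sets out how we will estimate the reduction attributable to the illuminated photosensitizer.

Design. Strip type will be crossed with lighting to give four arms, each containing at least three independent jars. All will share the same strip area, water volume, temperature and five-hour duration. Water will be plated at the outset and at completion.

Outcome. Each jar will yield Y = log10(initial CFU/final CFU). The arm means will be called CL for coated in light, CD for coated in darkness, UL for uncoated in light and UD for uncoated in darkness.

Choice of baseline. We will first examine UD − CD and its confidence interval. Simply subtracting an uncoated control assumes that this difference is zero, and it can be substantial. Bare roughened acrylic depletes a buffered E. coli suspension by about half within a couple of hours in darkness, presumably by retaining cells on its surface. Coated with ZnF16Pc, it causes almost no decline until it is lit. Using the bare value in that system removes a background largely absent from the treatment and sacrifices about 0.3 log of the effect. Our organism and material are different, so we will let our own dark jars show which strip, if either, has the greater background.

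Estimation. The light-dependent reduction with coated strips will be CL − CD. The contribution of the shop lighting itself will be UL − UD, and the reduction assigned to the photosensitizer will be (CL − CD) − (UL − UD), with an interval reflecting variation in all four arms. Should CD and the lighting contribution both prove negligible, we will present CL without adjustment and display the controls beside it.

Reporting. A high UD will not in itself count against the coated strips. If the dark arms match, the conventional estimate CL − UL will agree with ours and can be used. Otherwise, we will report UD as a separate finding and judge the strips against CD.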